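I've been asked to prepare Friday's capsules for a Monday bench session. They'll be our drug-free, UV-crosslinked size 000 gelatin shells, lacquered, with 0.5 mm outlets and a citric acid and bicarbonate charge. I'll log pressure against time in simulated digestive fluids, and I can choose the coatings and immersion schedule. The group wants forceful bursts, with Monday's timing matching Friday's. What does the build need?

My instinct is to dry everything and stop there. That would steady the timing, but dried acid pressurizes slowly, and without an enteric covering I'd give up more than half the burst pressure. Probably the outlet weakens as it sits wet for longer. It might instead stretch until it fails under the extended load. My build is the same in either case.

Could I leave the acid alone and just dry the air? That preserves pressure for three days, but Monday's bursts would come later than Friday's. So I need dried acid, and the important job is winning the pressure back.

First, I'll vacuum-dry the acid at 55 °C for three nights and desiccate it for a week, which means starting ten days ahead.

Next, I'll substitute Tecoflex polyurethane for the lacquer beside the powder, using six coats at 2.2% w/w followed by three at 7.5%. Each capsule gets 191 mg of acid and 228 mg of bicarbonate. The body and outlet then get three coats of 7% w/w Eudragit L100-55, roughly 13 mg in total.

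I'll do the assembly and foil pouching at 15–19% relative humidity and store the pouches at room temperature. No desiccant goes inside, or the gelatin will turn brittle.

On both test days, capsules will spend 30 minutes in simulated gastric fluid before moving to intestinal fluid. That wait and the enteric covering matter most, together doubling or tripling the pressure. Tecoflex adds more on top but is no help by itself. I'll set a timer, since shells can rupture after about an hour of waiting.

Laboratory humidity affects performance, so I'll record it. Stability is only established out to three days, which makes Monday my deadline. I'm booking the vacuum oven and building with both coatings.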